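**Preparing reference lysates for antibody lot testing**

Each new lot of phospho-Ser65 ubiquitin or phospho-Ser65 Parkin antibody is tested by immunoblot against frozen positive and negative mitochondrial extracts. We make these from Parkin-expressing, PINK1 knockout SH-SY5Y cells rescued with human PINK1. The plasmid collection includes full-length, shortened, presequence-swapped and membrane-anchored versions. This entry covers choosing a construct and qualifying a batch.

1. **Choose by import route.** Use wild type or HSP60 presequence–PINK1(111–581), and plan to depolarize. Do not choose an outer membrane fusion for its high yield or reported Parkin recruitment. It can accumulate without detectable ubiquitin or Parkin phosphorylation, even after CCCP, probably because it bypasses the TOM complex. Such an extract would make a good antibody look bad.

2. **Verify everything from Ile111 onward.** Residues 111–135 form a predicted helix that packs against the C-terminal extension. Shorter fusions, C125G and Q126P all compromise activation in cells.

3. **Pilot at controlled expression.** Include wild type and kinase-inactive D384A, which supplies the negative extract. Pair any retargeted candidate with the HSP60 fusion of the same fragment, so that a targeting failure can be told from a truncation failure.

4. **Treat with vehicle or 10 µM CCCP, initially for three hours.** Look for OPA1 cleavage to verify depolarization and basal PINK1 cleavage to verify import. Import alone does not qualify a batch, because some imported constructs never activate.

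5. **Blot with previously validated antibodies.** Measure mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin separately, since they can diverge. Normalize to a mitochondrial loading control, then to depolarized wild type. Confirm phospho-Parkin before freezing positive aliquots.

6. **Diagnose failures once the controls pass.** Plentiful uncleaved protein without phospho-ubiquitin is expected from anchoring. Normal accumulation and phospho-Ser228 without phospho-ubiquitin suggest poor substrate recognition. Reduced protein with neither signal suggests a catalytic or helix interface defect. On blue native PAGE, the latter depletes the roughly 700 kDa PINK1–TOM complex more than D384A does.

7. **Test anchored plasmids before labelling them inactive.** Results differ between laboratories, and the negative evidence covers only blots of one anchor in one cell background. If yours gives a signal, titrate expression and compare phosphorylation with Parkin recruitment, which high expression or feedback might exaggerate.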